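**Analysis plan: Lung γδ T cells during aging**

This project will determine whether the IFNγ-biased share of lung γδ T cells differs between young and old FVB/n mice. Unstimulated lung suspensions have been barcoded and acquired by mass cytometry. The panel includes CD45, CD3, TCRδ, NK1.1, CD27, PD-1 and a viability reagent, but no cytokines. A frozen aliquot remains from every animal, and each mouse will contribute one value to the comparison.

The endpoint will be CD27⁺ cells divided by all live, single CD45⁺ CD3⁺ TCRδ⁺ cells, irrespective of NK1.1. Although NK1.1 favors IFNγ-biased cells in C57BL/6J, in FVB/n it is higher on CD27⁻, IL-17-biased cells, especially lung Vγ6⁺ cells. Conventional NK1.1 annotation could therefore report a Vγ6⁺ expansion as a shift toward IFNγ.

Because evidence for this reversal is sparse and CD27 is an imperfect proxy, we will plot NK1.1 against CD27 at each age and check the assignment by IFNγ and IL-17A staining of stimulated reserve aliquots.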